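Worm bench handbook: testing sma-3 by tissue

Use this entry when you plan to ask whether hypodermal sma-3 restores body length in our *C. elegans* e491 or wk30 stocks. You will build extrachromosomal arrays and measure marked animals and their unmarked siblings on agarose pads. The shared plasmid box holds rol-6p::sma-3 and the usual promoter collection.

1. **Inject elt-3p::gfp::sma-3 (pCS223) first, at 5–50 ng/μL.** It lengthens wk30 animals by around a fifth, whereas rol-6p::sma-3 can fail despite its promoter being active in the hypodermis. The cause of that failure is unsettled.
2. **Make native-promoter lines too.** They show the attainable rescue.
3. **Never exclude the hypodermis on rol-6 alone.** Co-inject a failing construct with myo-2p::sma-3 and marg-1p::sma-3, using that pharyngeal pair as the comparator. It can improve their rescue in either allele, while extra rol-6 plasmid by itself does not help.
4. **Image at 96 and 120 hours after egg laying at 20°C.** The mutants develop slowly.
5. **Check the drivers yourself, because labs' results differ.** Put one cassette behind rol-6, elt-3 and the native promoter in a null mutant at equal dose with the same marker. Score several healthy lines against siblings at 120 hours.
6. **Choose by what rescues.** If the native version fails, fix the cassette or array. Otherwise, keep a working rol-6 construct, use elt-3 if only it works, and combine drivers if neither does.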